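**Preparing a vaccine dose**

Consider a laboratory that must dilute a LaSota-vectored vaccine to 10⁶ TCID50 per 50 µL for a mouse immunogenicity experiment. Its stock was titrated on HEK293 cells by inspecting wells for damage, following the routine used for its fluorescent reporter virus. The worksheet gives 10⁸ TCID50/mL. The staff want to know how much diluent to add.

Retitrate the vaccine on adherent Vero cells in serum-free VP-SFM before diluting anything. Vaccine constructs can produce mere scattered rounding on HEK293, even where a reporter produces obvious damage, and DF-1 may reveal no infection. Overlooked wells lower the apparent concentration. If the estimate is tenfold low, every mouse receives ten times the recorded dose.

Plate 15,000 cells per well in glutamine-supplemented medium. After one day, exchange it for 100 µL of tenfold virus dilutions, eight wells each, with 1 µg/mL TPCK-trypsin in infected and mock wells alike. Hold at 37°C. At four and seven days, count wells with cell aggregates or disrupted monolayers not seen in mocks, using the vaccine as the positive control.

The titer is T = 10^(x + S + 0.5) per mL, where 10⁻ˣ is the last wholly positive dilution and S adds the positive fractions from that dilution onward, inclusive. The required fold dilution is T × 0.05/10⁶.

No universal factor converts the old titer, and comparative evidence is sparse. Measure the gap on triplicate plates. Confirm antigen expression with a separate, antigen-specific assay.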